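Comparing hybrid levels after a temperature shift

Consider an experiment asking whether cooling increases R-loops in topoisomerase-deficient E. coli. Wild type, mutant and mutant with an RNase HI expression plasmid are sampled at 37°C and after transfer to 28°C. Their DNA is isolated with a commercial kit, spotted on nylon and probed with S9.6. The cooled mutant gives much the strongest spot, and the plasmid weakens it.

Calling that spot hybrid could credit R-loops with a signal produced largely by double-stranded RNA. Such RNA binds the antibody, can persist through a kit's RNase A step, and can mimic genetic rescue by becoming scarcer when RNase HI is abundant. Truncated ribosomal transcripts are a suggested source, although this is unproven. Subtracting the wild-type spot fails because each culture carries its own burden.

A valid comparison needs two reactions for every strain at each temperature. Both contain about 300 ng of DNA and 2 units of RNase III, which cleaves RNA duplexes, in the appropriate buffer. The second also contains RNase H. Incubate for three hours at 37°C, extract with phenol/chloroform, precipitate, and apply half of each to the same membrane.

The hybrid estimate is the first spot minus the second. If the second is more than barely visible, repeat with a longer digestion. A larger estimate after cooling supports hybrid accumulation, and its reduction by the plasmid now strengthens the case. Real hybrids may well be present beneath heavy contamination.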